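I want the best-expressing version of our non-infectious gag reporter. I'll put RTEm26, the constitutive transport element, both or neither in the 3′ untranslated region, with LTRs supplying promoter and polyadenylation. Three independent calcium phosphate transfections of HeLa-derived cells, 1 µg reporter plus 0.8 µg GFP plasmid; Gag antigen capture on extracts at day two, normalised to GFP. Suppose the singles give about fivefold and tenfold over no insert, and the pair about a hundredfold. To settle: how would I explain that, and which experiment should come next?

Let's start with what the two elements should do together. Gag RNA is poorly exported and unstable without help. If the elements made separate, additive contributions, we would expect about fourteenfold. If they improved successive steps independently, we would expect about fiftyfold. A hundredfold is well beyond additive, but only twice the multiplicative prediction.

Could the handling create that? Calcium phosphate delivery varies and stresses cells, but every construct gets the same treatment, and GFP corrects for much of the variation. The GFP plasmid also produces RNA that needs export, so competition might lower our denominator. To explain the excess over additivity, GFP would have to fall about sevenfold specifically with the double construct. That is unlikely and would be obvious in the raw readings.

Making extracts discards the medium, along with any Gag that has budded, and the lysis detergent can affect antigen capture. Matched buffer and dilutions within the standard curve deal with the detergent. Greater release at high expression would tend to understate the pair's advantage. However, a no-insert value near the assay floor could easily shift the multiplicative prediction twofold, so we shouldn't build a mechanism on fifty versus a hundred. The pair's tenfold lead over the better single doesn't depend on that baseline.

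We should therefore take the double construct forward. The likeliest explanation is post-transcriptional cooperation: the constitutive transport element recruits NXF1 directly, while RTEm26 supplies additional export factor contacts, together getting more RNA into a stable, translatable cytoplasmic pool.

Next, we should measure full-length gag RNA in nuclear and cytoplasmic fractions from all four constructs, alongside Gag in cells and medium. A Northern blot with fractionation markers avoids counting leftover plasmid and reveals altered processing. A cytoplasmic shift would support export, more RNA overall would suggest stabilisation or improved processing, and more Gag per cytoplasmic transcript would point to translation.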